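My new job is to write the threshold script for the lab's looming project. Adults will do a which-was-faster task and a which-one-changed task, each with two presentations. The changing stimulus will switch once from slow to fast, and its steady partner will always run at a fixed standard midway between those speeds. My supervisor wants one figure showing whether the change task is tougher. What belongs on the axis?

Fast minus slow is tempting, but it doubles the difference between presentations, so equal sensitivity would look roughly 1.4 to 2 times worse. I need fast minus standard, plotted beside test minus standard from the other task, both at 75% correct.

My bet is that people will just compare how fast the presentations start or finish. Level bars would mean equal sensitivity only if that bet is right, so my caption won't claim it. I'll put fast minus slow in a second panel, and say "tougher" only if the first shows a reliably higher change threshold.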